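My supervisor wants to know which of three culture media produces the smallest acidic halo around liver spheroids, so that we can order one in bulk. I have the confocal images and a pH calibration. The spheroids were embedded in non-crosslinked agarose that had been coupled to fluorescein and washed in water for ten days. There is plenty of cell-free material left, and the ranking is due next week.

Any ranking rests on the dye being fixed in place. Ten days in water could leave something like half of it mobile, and free dye could both distort the halos and affect the spheroids. Testing the storage water would not settle this, because release is so slow.

I should therefore start with fluorescence recovery after photobleaching in a spare 1.5% gel. I will track several bleached 10 µm spots for 500 seconds, and one for 1–2 hours. With Ipre measured before bleaching and I₀ immediately afterward, the plateau of [I(t) − I₀]/[Ipre − I₀] estimates how much moves.

If that is clearly above zero, our images support only a provisional answer. I would dissolve the leftover agarose completely in DMSO, at 20 mL per 150 mg dry mass, precipitate it with acetone and give it a night in 200 mL fresh acetone. Once rinsed, dried and recast, it must show no recovery. Gels containing spheroids cannot take these solvents, so we would embed new ones and repeat the imaging before ordering.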